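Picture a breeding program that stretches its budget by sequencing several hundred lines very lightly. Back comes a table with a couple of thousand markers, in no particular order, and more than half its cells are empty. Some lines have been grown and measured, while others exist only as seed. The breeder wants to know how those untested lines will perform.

Start with random forest imputation, and judge it by how well you then predict the trait. You predict each marker's empty cells from the other markers, cycling through the table, with all lines included and phenotypes excluded. Keep the fractional values. Then cross-validate your trait model against a version filled with marker means, reusing the same repeated folds, and take the better predictor for each trait.

Now, your instinct will be to hide some known genotypes and score their recovery. Suppose the median R² is about zero. Have you learned that means will do? You have only learned that single calls are hard to guess. Trait prediction draws on resemblance across the entire genome. Many faint hints may add up, and even errors shared by relatives may be informative, although nobody has settled the explanation.

So remember the direction. With up to a fifth of calls missing, means generally suffice. Toward 70%, recovery looks dreadful, and the gain over means tends to be largest. It can also be absent, which is why you test.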